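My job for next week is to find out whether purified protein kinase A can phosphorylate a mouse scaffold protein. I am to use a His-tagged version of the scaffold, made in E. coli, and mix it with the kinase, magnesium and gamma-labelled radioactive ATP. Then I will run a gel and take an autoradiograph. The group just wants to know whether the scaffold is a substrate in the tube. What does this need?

I should run the ordinary labelling assay, using the scaffold as purified.

Its bacterial origin gives me a moment's pause, because a protein with no kinase domain can come out of E. coli bearing phosphate. I know that for just one protein, Arabidopsis AtUBP1b. If I were probing with phosphoserine antibodies or mapping sites by mass spectrometry, I would have to measure that starting phosphate before attributing anything to the kinase.

But film responds to the isotope, and the isotope enters only when I add the ATP. Whatever the scaffold brought from the cells cannot darken it. A lambda phosphatase step would add work and give me another enzyme to remove.

I do need the usual controls. Kinase alone will reveal any labelling of the enzyme or its contaminants, and scaffold alone will reveal activity in that preparation. Both get the same ATP as the complete reaction, and I will stain the gel to find the scaffold.

If a band at its position requires both proteins, I will report it as a substrate in vitro.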